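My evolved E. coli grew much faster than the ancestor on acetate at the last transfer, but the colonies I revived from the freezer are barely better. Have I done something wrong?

Probably not. The likeliest explanation is that you compared a culture already accustomed to acetate with cells fresh from the freezer or a rich plate. The switch to acetate can cause a long lag that hides a real advantage. Give both evolved and ancestral cells two passages in the exact evolution medium before measuring.

The next possibility is that your colonies don't represent the population. Evolved cultures are usually mixtures, so a few picks can miss the fast type, and occasionally the advantage depends on types growing together. Also check when the stock was frozen, since it may predate the improvement.

To tell these apart, revive a generous scrape of the frozen population, eight to twelve individual colonies and the ancestor. Precondition them all, start at the same low OD, and compare lag, growth rate and final density in triplicate. Use the original vessels if possible, because acetate growth is sensitive to aeration and pH.

If everything evolved is fast, it was conditioning. If only the population is fast, screen more colonies, picking from acetate plates. If even the population is ordinary, test the last transfer alongside it, and streak that culture to check for a contaminant. Should both be ordinary, suspect that transfer's medium or inoculum size.

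If fast clones keep losing their advantage after growth on rich medium, despite preconditioning, they may carry a gene amplification, which can collapse without selection. Sequence DNA from a fast culture grown on acetate and look for a region of raised coverage.

If you still have the last culture, freeze some today in 15% glycerol.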